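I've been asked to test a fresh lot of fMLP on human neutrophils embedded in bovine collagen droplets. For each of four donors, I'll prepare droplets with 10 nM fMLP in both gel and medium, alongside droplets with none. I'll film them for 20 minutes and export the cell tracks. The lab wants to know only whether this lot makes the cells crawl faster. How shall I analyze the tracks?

Equal attractant inside and outside a droplet does leave neutrophils drifting slightly outward. That matters when someone subtracts the drift from a gradient response, since weak chemotaxis could disappear in the subtraction. My question is only about speed, however, and the planned comparison answers it whatever causes the drift. Extra conditions for judging direction would serve no purpose here.

I'll keep the frame interval and analysis window identical, divide each cell's path length by its tracking time, and average by condition. Then I'll compare fMLP with untreated droplets within each donor, as usual.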